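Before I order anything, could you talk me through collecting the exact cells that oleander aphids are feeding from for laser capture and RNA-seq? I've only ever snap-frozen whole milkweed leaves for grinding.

The usual approach is to section frozen feeding sites and follow stylets or salivary sheaths to their ends. Realistically, you'll capture a small phloem cluster, since sieve elements lack nuclei and most RNA comes from neighbouring cells.

1. Cage 20 to 30 aphids on a marked vein for about 24 hours, with empty cages on control plants.
2. Freeze leaf and aphids together before trimming, which limits stylet withdrawal and latex leakage. With the aphids hanging underneath, pour liquid nitrogen onto the upper face, because a direct stream tends to dislodge them and pull out their stylets. Even so, allow for only a third to a half retaining stylets. Thick milkweed leaves or midribs may freeze through too slowly, so test yours first. Embed in chilled OCT without thawing.
3. Cut serial 10 to 14 µm sections at minus 20 °C onto RNase-free membrane slides.
4. Dehydrate through cold 70%, 95% and 100% ethanol, about 30 to 60 seconds each, and dry.
5. Locate tips by brightfield or autofluorescence and capture into lysis buffer within 30 minutes. Empty sheaths may mark abandoned probes.
6. Pool a few hundred cells per replicate, with four biological replicates. Use a picogram-scale extraction kit, DNase and a low-input library kit tolerant of degraded RNA.
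7. Map against both plant and aphid sequences.

At first, order only slides that fit your instrument, OCT and a small extraction kit, then check tip visibility and RNA quality in practice sections. If morphology is poor, try cold ethanol and acetic acid fixation with low-melting wax. If tips are too scarce, capture phloem beneath dense colonies.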